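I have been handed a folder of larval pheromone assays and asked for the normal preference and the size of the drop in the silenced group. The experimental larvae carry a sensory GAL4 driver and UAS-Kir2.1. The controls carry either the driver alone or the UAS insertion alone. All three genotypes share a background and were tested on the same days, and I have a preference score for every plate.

Can I take these controls as normal? I would hesitate if they expressed inactive tetanus toxin, since that protein can weaken attraction and leave a control partway toward the silenced score. Here the silencer is a potassium channel, and neither control carries any toxin construct, so that concern does not apply.

I will do the ordinary analysis. With plates as replicates, I will report both control means as normal preference, subtract the Kir2.1 mean from each, and give Tukey confidence intervals for the differences.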